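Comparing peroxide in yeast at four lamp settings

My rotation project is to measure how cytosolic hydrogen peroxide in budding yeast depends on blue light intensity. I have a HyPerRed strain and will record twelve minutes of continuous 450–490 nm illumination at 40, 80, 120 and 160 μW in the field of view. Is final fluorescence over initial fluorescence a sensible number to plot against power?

Best answer: No. Expect traces that stay level for a couple of minutes and then slide downward even as peroxide climbs, most likely because bleaching outpaces the sensor's brightening. Changing the power also changes the fading, so your number cannot rank the settings.

Record separate cells carrying C199S, the peroxide-insensitive version of the probe, at all four powers with identical settings and timing. Express every cell of both strains as F/F0, where F0 is its fluorescence before illumination. Then divide each sensor F/F0 by the mean C199S F/F0 for that time and power. Values above 1 mean more peroxide.

Follow-up: Is that guaranteed to work if bleaching is only the likely cause?

Reply: The division holds whatever causes the fading, provided both probes are dimmed by the same proportion. On that condition, you can rely on it for relative changes, though it won't give concentrations. In illuminated wild-type yeast, the ratio rises, and it rises further in stronger light. Book microscope time for both strains and plot that ratio against power.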